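Reading quickly, I'd take a close fit to a beneficial variant's spread as proof that its formation rate was right. Yet a model with discrete generations, applied to continuous culture under strong selection, overestimates that rate severalfold. The rate soaks up timing errors, though nobody knows which omitted process matters most.

Estimating dengue prevalence at a new clinic without confirmed diagnoses can also read high. Some methods assume that blood counts within cases and non-cases are alike everywhere, and probably turn other site differences into extra disease. Each analysis holds something doubtful constant and lets the wanted number pay for it.

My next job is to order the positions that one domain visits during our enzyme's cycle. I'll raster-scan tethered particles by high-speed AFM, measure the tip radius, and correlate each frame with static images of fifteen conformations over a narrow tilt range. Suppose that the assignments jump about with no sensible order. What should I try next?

I'm holding something constant too. Static templates treat a frame as an instant, just as the culture model treats generations as steps. Here conformation and tilt pay, as rate and prevalence did. The particle shifts between lines, and since all pixels count equally, its ragged border can outvote the domain, even with a known tip and limited tilt. I could mistake an orderly cycle for a random one, and more templates wouldn't supply the missing motion.

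Unlike a rate, wrong labels can't be divided by a correction factor, so I need to model the scan. I'll render molecular dynamics snapshots with a fresh Gaussian displacement from the initial pose on every line, using standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane at first. Paired with clean images, these will train a classifier and denoiser. I'll assign states first, then obtain orientation by fitting only the assigned structure to the denoised frame.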